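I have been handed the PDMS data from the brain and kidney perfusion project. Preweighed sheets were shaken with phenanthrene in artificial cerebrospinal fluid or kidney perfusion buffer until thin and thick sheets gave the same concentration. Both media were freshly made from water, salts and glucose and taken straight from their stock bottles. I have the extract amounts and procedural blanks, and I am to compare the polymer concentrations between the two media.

I will divide each blank-corrected amount by its sheet's initial mass, C = A/m, and compare the media using the replicate scatter. The organ names made me pause, because sheets in tissue homogenates absorb lipid that carries extra analyte. That uptake can vary twofold or more by organ, independently of fat content, and each sheet then needs correcting by its own weight gain. But these solutions contain only salts, sugar and analyte, and have never touched tissue. There is no lipid to absorb, so the ordinary calculation stands.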